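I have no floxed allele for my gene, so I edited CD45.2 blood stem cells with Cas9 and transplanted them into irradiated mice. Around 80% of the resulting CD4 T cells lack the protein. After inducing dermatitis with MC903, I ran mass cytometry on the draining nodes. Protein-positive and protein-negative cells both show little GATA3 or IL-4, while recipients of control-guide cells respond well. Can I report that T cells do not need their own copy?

You cannot conclude that yet. Incomplete editing creates the same difficulty as incomplete Cre deletion. Developing Th2 cells depend on IL-4 from one another, and a small intact minority may be unable to sustain the supply. Both populations would then fail even if each cell needs the gene. Your protein-positive cells could also carry damaged alleles, so sort and genotype some.

The deciding experiment is a second transplant with more competent cells. Combine edited CD45.2 cells equally with control-guide CD45.1/CD45.2 cells in irradiated CD45.1 hosts. The expected intact fraction is one minus the product of edited donor share and knockout efficiency, which gives 60%. Include recipients of control cells alone.

Wait at least eight weeks and apply MC903. Add both CD45 alleles to your panel, exclude host cells, and compare protein-negative edited cells with control donor cells for GATA3+ IL-4+ frequency, pairing within animals.

Edited cells that fail beside vigorous controls have an intrinsic defect. Normal responses in both would support your statement. Poor responses in both settle nothing, and you should reduce the edited share.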